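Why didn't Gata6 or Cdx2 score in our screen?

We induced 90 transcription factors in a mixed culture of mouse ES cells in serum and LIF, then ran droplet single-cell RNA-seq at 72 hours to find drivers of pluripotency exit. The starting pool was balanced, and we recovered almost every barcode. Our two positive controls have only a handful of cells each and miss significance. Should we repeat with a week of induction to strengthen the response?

A week would probably make things worse. Repeat the screen and collect about 24 hours after induction. LIF does not stop powerful factors from rewriting expression within the first day. From then on, slower division and extra death shrink their share of the culture, so waiting removes the very hits you want. Detecting a barcode does not mean that enough cells remain to test it.

Keep your existing data for slower factors, and accept early hits even if they fail at 72 hours. To confirm this explanation in your line, induce Gata6 and Cdx2 separately and follow markers, cell numbers, and death.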